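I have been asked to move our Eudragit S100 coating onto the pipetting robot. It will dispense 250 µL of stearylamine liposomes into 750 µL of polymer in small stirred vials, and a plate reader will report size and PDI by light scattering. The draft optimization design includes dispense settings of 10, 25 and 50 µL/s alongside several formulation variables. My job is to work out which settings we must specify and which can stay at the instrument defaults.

I should add 250 µL/s and a single quick shot to the design before running anything. Speeds from 5 to 50 µL/s look alike in this kind of coating, so the draft could return a flat response and persuade me to ignore a setting that matters.

Fast addition lowers size and PDI when DPPC, cholesterol and stearylamine liposomes with glycocholate go into an equal volume of S100 at the bench. My scale and volume ratio differ, so I need to check that the benefit carries over.

I'll divide one dilute batch among nine vials of vigorously stirred excess polymer, with three at 10 µL/s, three at 250 µL/s and three by quick injection. Then I'll compare size and PDI against the uncoated batch. Charge can confirm the coat, but it won't rank the speeds.

Any stubborn aggregation will call for polymer levels on both sides of our current one, since too little causes clumps and more isn't reliably better. I'm programming 250 µL/s as the provisional setting, and I'll drop speed as a factor only if neither fast option helps.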